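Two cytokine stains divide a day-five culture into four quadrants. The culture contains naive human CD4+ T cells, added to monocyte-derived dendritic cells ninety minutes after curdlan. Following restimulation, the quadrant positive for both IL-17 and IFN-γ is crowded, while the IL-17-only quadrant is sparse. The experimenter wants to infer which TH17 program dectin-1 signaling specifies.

Let P be priming time and D the delay before dendritic cells activate TGF-β. Because IFN-β and then integrin β8 must be made first, D spans many hours.

TGF-β restrains IFN-γ as T cells begin responding. Therefore F, double positives divided by all IL-17+ cells, should be high when P falls below D and low when P comfortably exceeds it. One early measurement thus cannot define the program.

Two tests follow. Extend P to 48 h in matched cultures, and separately supply 20 ng/ml active TGF-β1 at short P. If both lower F, attribute the co-production to timing.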